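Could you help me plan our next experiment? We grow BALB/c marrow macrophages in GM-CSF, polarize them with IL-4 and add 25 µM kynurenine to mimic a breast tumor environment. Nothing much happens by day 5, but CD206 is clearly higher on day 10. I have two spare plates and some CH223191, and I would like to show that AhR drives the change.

Block kynurenine's conversion before using that antagonist. On each plate, run vehicle, 25 µM kynurenine and 25 µM quinolinate, all with or without UPF648, a kynurenine 3-monooxygenase inhibitor. Harvest one on day 6 and the other on day 10, checking by mass spectrometry that inhibition reduced quinolinate.

Your lag suggests that the cells are making quinolinate, which an AhR experiment would overlook. If so, UPF648 will silence kynurenine while added quinolinate bypasses it. Then test the likely, though still provisional, NMDA receptor/Foxo1/PPARγ pathway. AhR could still contribute.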